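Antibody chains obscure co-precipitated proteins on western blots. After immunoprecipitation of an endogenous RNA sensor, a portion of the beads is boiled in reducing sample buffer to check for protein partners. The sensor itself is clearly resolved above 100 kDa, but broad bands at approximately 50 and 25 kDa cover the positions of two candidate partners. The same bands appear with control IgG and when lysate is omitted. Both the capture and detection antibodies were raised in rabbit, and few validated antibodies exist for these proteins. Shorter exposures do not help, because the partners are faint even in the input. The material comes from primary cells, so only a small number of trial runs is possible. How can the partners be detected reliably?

Switch to a conformation-specific anti-rabbit secondary, such as TrueBlot or VeriBlot. The bands are the heavy and light chains of your capture antibody, and these reagents preferentially recognize the native detection antibody, so you can keep your validated primaries. Reduce and boil the samples thoroughly with fresh DTT, because partly folded IgG is still detected. A light-chain-specific secondary would clear only the 50 kDa region.

Since the partners are faint, I'd also keep most of the antibody out of the eluate. Crosslink it to magnetic protein A beads with 5 mM BS3 in an amine-free buffer for 30 minutes at room temperature, quench with Tris, and prewash briefly with 0.1 M glycine at pH 2.5 to remove uncoupled antibody. Re-equilibrate before the IP. Afterward, elute in sample buffer without reducing agent for 10 minutes at about 50 to 65 °C, remove the beads, and only then add DTT and boil. This also limits shedding of protein A, which can produce its own bands. Crosslinking weakens some antibodies, so check that sensor recovery holds up.

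You can optimize nearly all of this without primary cells. Run no-lysate IPs to confirm that the chains disappear, then use a cell line expressing these proteins to check capture and sensitivity. For the real experiment, load most of the protein eluate beside input, control IgG and a no-lysate lane. Cut the membrane to probe all three proteins at once, and use a high-sensitivity substrate.

If background persists, conjugate HRP directly to the detection antibodies, which removes the secondary altogether but needs carrier-free stocks. If the blot is clean and the partners are still invisible, try stabilizing the complexes with DSP before lysis, or use targeted mass spectrometry. Once you see them, treat half an IP with RNase, choosing one that also cuts duplexes, since an RNA sensor can recover proteins that merely share its RNA.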